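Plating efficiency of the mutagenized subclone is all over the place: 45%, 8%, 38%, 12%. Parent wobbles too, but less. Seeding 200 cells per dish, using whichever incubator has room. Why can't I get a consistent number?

My best bet is the incubators. Your numbers fall into two groups, around 40% and around 10%, which is far more than sampling error at 200 cells. A mutagenized subclone may well be temperature sensitive, so a degree of extra warmth could cost it most of its colonies while barely troubling the parent. Differences in CO2 or humidity can do the same through pH and evaporation.

If you can, check where the bad runs sat. Then make one suspension of each line and put triplicate dishes in each incubator. Measure the temperature with a calibrated thermometer left in water on the shelf overnight, and check CO2 independently of the display. If the low counts follow one incubator, recalibrate it and keep future assays on one shelf of a quiet, well humidified one. If it runs warm, compare both lines at 34, 37 and 39 °C, since you may have a useful mutant. Freeze early stocks before revertants take over.

If the incubators agree, the next suspect is the state of the cells at seeding. Confluent or overtrypsinized cells clone badly, and a fragile subclone will suffer more. Use cultures at 50 to 70% confluence, fed the day before, trypsinize briefly and plate promptly before the medium turns alkaline.

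After that comes counting and dilution error. Count at least 200 cells, check that they're single, dilute in steps of no more than tenfold and remix between dishes. Putting the same inoculum in a small well and counting attached cells the next morning will separate poor seeding from poor growth.

Stick to one serum lot, score colonies of 50 cells or more, and include the parent every time. Look at the poor dishes under the microscope too, because lots of tiny colonies may just need a few more days. If the subclone stays erratic, try 30 to 50% filtered conditioned medium or a feeder layer to support it at low density.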